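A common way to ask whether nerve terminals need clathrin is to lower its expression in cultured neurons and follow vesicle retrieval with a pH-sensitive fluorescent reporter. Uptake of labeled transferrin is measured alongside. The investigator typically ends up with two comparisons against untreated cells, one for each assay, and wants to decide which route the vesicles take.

Measure residual clathrin by immunostaining at several depths of depletion, reaching about 90% loss or more, and plot each process against it. Blocked transferrin uptake does not establish sufficient depletion, because the two processes need different amounts. With a quarter of the clathrin remaining, expect little transferrin uptake but nearly normal retrieval. Near an eighth, expect retrieval to collapse, even at body temperature. Normal retrieval therefore demonstrates tolerance only of the loss achieved. Findings differ among laboratories, so check where each curve falls in your own preparation.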